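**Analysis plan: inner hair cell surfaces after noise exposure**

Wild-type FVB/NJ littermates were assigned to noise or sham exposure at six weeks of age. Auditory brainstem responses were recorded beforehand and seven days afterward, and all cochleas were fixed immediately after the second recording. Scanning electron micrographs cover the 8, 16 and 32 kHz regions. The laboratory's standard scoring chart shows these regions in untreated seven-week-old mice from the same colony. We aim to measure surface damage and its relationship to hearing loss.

We will score every cell against the existing young adult chart for its cochlear region, since a suitable reference is what makes the damage count meaningful.

Such a chart becomes misleading when the animals are considerably older than those it depicts. In FVB/NJ mice, normal cuticular plates can grow larger and develop a knob by roughly four months, mimicking swelling despite good hearing. Work at those ages needs older controls and sections through doubtful plates. Our animals were fixed at seven weeks, the age shown in the chart and within the period when plates are regular. We therefore need neither a new reference series nor sectioning to exclude this age effect.

1. Images will be coded to conceal exposure group. Only cells with a clearly visible apex, viewed at the chart's angle, will be examined.

2. The scorer will record apical area and the presence of a bulge separately, then classify each plate using the chart. Bundles will be classified independently as normal, fused or disarrayed.

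3. For every mouse and region, the plate score will equal cells with abnormal plates divided by cells examined. The bundle score will be calculated in the same manner.

4. Exposed and sham groups will be compared with the mouse as the unit of analysis. The shams will provide the background rate of irregularities, including those introduced during preparation.

5. Percentage amplitude loss will be calculated at a fixed sound level as 100 × (1 − final amplitude / initial amplitude).

6. Each surface score will be plotted against amplitude loss at its corresponding frequency. The scores will remain separate because a misshapen plate can coexist with a good response.

An excess of abnormal plates or bundles in exposed mice will be interpreted as an effect of noise. Conclusions will be limited to inner hair cells one week after exposure.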